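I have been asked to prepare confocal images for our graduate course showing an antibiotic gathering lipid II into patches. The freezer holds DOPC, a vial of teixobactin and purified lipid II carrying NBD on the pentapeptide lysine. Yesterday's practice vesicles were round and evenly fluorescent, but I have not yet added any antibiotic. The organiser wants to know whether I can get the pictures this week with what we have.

Is there any reason this probe would fail to report clustering? The dye sits on the stem peptide, which matters when a ligand uses the stem to bind or assemble. Vesicles can then stay evenly fluorescent even though the ligand clusters native lipid II. For such a ligand, or one whose contacts in membranes were unknown, I would move the dye to the far end of the undecaprenyl tail and confirm the result without dye.

Our antibiotic is teixobactin, though. Its binding has been characterised in membranes, where it holds the pyrophosphate and adjoining sugar and leaves the stem free. The lysine label is known to work with it, so I can use the stock we have.

My plan for the week is as follows.

1. I will check the probe concentration by phosphate assay and mix it into DOPC at about 0.4 mol%, keeping it out of the light.
2. I will electroform giant vesicles in 300 mM sucrose.
3. I will coat the slides with BSA so that the vesicles do not burst on the glass.
4. I will set out a dilution series of teixobactin in 300 mM glucose, spanning its minimum inhibitory concentration, plus a well with the same solvent and no antibiotic.
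5. I will add vesicles from one batch to every well and let them sink.
6. I will excite at 488 nm with fixed settings and look for bright patches that the untreated vesicles lack.

The caption should say that teixobactin redistributes lipid II in a model membrane, if that is what I see. Patches alone do not prove that the antibiotic oligomerises or explain how it kills, and plain DOPC does not stand in for a bacterial membrane. The course needs only the clustering images, so I will tell the organiser that nothing has to be ordered and book the microscope.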